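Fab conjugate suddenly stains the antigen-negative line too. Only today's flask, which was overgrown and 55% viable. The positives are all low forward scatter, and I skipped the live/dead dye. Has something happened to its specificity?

The Fab is very probably fine, and you are looking at dead cells. Once the membrane fails, conjugates enter and stick to intracellular material regardless of antigen. Low forward scatter, 55% viability and a problem confined to one overgrown flask all fit.

You can check this in today's data. Gate on the main population with normal forward and side scatter, exclude doublets, and compare its fluorescence with an earlier run of the negative line. It should sit at the usual background. Scatter gating misses some dying cells, though, so repeat anything you need to quantify.

For the repeat, use cells in log phase, ideally above 90% viability. Give the culture a couple of passages to recover, or thaw a new vial if it stays poor. Stain at your usual Fab concentration for 20 to 30 minutes on ice in PBS with 1% BSA, wash twice, and run the antigen-positive line alongside. For unfixed cells, add DAPI, propidium iodide or 7-AAD shortly before acquisition, choosing whichever overlaps least with your conjugate. If you fix, use an amine-reactive viability dye in protein-free PBS beforehand.

It is worth including one tube of healthy negative cells mixed equally with cells heated at 65 °C for about five minutes. This sets your live/dead gate and tests the explanation directly, because the Fab signal should fall within the dead population. If you ever have to use a poor culture, a dead cell removal kit or density spin helps, as does filtering out clumps.

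I would only suspect the reagent if healthy, dye-excluding negative cells also stain. In that case, spin the stock at about 15,000 g for ten minutes to remove large aggregates, retitrate it, and compare it with a fresh aliquot.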